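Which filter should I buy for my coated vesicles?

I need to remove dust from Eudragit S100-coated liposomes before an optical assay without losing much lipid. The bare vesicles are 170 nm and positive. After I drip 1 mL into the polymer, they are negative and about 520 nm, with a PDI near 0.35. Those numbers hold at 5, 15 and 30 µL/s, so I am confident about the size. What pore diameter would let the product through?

Hold off on ordering, because you may be sizing a filter for clumps. Your additions take about 200, 67 and 33 seconds (volume divided by rate). All probably leave time for early vesicles to become negative and capture the positive ones behind them. Three slow settings can thus agree while all produce aggregates, and filtering those out would discard your lipid.

Make replicate batches at one current rate, at 250 µL/s (four seconds) and with one quick push of the syringe. A reasonable starting recipe is 5 mM lipid into an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirred at 1000 rpm on ice for 30 minutes. Keep whichever rate reliably gives the lowest size and PDI relative to your bare vesicles. The best speed is not established, so you need your own comparison.

If the particles stay large, stir harder or dilute the liposomes. Separately, try both less and more polymer, since a shortage causes aggregation but extra does not always help.

Check for clusters by electron microscopy. Then choose pores comfortably above the new size distribution and measure lipid recovery after filtration.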